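A mass spectrometrist would naturally assume that the fragile thioester joining the protein tag ubiquitin to a cysteine cannot withstand boiling and digestion. Yet with abundant material and no reducing agent, the site can be identified, because only some of it has to last.

Similarly, detergent gels ought to strip DNA from the protein p53, since the fixative glutaraldehyde barely reacts with double-stranded DNA. Short DNA nevertheless travels with the mildly fixed protein, whether bonded or trapped nobody knows. In both cases, plausible chemistry argues against a measurement that works.

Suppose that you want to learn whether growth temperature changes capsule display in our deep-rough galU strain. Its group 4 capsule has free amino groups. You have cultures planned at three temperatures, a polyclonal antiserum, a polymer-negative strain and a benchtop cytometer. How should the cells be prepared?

Here the step likely to be rejected on paper is fixation, since aldehydes attack amino groups. Formalin corresponds to the boiling or detergent, and the epitopes to the signal that lasts. Polyclonal binding survives it. What the parallels cannot tell you is that live staining can be much weaker and more variable, probably because loose capsule escapes unless cross-linked. Handling losses could then pass for a temperature effect, so fix before washing.

1. Pellet once, gently, without preliminary washes.
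2. Resuspend at 2 × 10^8 cells per 10 mL of PBS containing 0.5% formalin, with no Tris, glycine or BSA.
3. Agitate overnight at room temperature, then wash and stain.
4. Initially, stain live portions too, including the polymer-negative strain both ways. Keep fixation if the specific signal is stronger and steadier and the controls stay negative.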